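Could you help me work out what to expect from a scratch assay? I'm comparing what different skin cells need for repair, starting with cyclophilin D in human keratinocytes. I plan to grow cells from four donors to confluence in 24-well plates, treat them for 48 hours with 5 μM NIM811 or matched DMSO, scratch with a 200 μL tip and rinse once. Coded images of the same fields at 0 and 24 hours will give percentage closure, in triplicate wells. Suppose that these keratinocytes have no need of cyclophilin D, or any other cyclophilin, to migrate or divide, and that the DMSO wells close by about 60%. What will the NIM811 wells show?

Closure over 24 hours comes mostly from keratinocytes crawling into the gap, with some help from division. NIM811 inhibits cyclophilin D and other cyclophilins, but on your assumption neither process needs them. Unlike cyclosporin A, it also spares calcineurin, so that route to an effect is absent.

Could it slow closure simply by poisoning the cells? To do so, it would have to kill or disable an appreciable part of the monolayer. Five micromolar is within the usual working range for cultured cells, and outright toxicity is mainly a concern at higher concentrations. Your cells are also confluent when treated, so a modest check on growth would leave about as many at the wound edge. Substantial toxicity is therefore unlikely here, and the matched DMSO accounts for any solvent effect.

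Average the triplicates and compare treatments within each donor, since donors will probably differ more than treatments do. The NIM811 wells should close by about 60%, like the DMSO wells, with ordinary scatter and no consistent difference across the four donors.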